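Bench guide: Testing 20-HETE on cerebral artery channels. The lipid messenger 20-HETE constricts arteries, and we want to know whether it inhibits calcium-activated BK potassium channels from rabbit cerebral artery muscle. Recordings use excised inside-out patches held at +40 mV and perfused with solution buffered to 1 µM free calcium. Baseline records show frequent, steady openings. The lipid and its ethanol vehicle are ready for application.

The usual approach compares activity before and after application, and it can miss inhibition when a compound raises calcium inside an intact cell. The extra calcium stimulates BK channels and offsets the decrease. Cell-attached work then calls for holding calcium high with ionomycin first. Here the patch is excised and the buffer sets calcium at its inner face, so the direct comparison is sound.

1. Record baseline until successive segments agree, so that drift is not mistaken for a response.
2. Apply 20-HETE in the same buffered solution at the same voltage, because calcium and voltage both affect gating.
3. Calculate NPo, the time-averaged number of open channels, for each period. Fractional inhibition is 1 − NPo(20-HETE)/NPo(baseline), which makes each patch its own reference.
4. Wash out the lipid and run matched ethanol controls, because excised channels can lose activity with time.
5. Limit the conclusion to isolated membrane, because excision may remove signaling components that act in the whole cell.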